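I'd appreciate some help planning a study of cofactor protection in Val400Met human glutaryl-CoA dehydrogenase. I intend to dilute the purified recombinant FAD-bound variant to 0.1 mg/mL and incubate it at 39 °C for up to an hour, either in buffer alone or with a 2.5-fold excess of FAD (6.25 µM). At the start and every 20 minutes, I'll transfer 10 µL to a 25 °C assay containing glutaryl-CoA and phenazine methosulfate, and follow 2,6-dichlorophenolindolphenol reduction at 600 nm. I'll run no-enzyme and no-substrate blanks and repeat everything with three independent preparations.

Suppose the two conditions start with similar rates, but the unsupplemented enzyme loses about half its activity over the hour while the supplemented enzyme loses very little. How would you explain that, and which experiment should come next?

At 0.1 mg/mL, you have only about 2.5 µM subunits, and their FAD is noncovalently bound, so warming can favour cofactor loss. Might wild-type enzyme also decay under these conditions? It might, and that would affect how much you attribute to Val400Met. Your comparison, however, uses the same protein at the same dilution and temperature, so the protection by FAD stands either way. Similar starting rates also argue against FAD simply stimulating the assay or filling initially empty sites.

The likeliest explanation is that FAD dissociates at 39 °C, leaving inactive apoenzyme that is prone to unfolding or tetramer disassembly. Extra FAD keeps the sites occupied and preserves the active structure.

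Next, test that mechanism by ultrafiltering unsupplemented samples over the hour and measuring released flavin by fluorescence. In parallel, add FAD back to heated aliquots before assaying. Recovery would indicate reversible cofactor loss, whereas flavin release without recovery would suggest lasting structural damage. Running wild type alongside will show how much the mutation increases this dependence.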